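A rat artery that passes its viability test but ignores flow looks naturally insensitive. Yet one brand of the euthanasia drug pentobarbital can silence that response while another spares it, possibly through different additives. Similarly, medium from blood cells treated with the protein alpha-1-antitrypsin dampens an inflammatory signal with only some commercial preparations, probably because purification changes a reactive thiol. In both, an effect of the particular product passes for biology.

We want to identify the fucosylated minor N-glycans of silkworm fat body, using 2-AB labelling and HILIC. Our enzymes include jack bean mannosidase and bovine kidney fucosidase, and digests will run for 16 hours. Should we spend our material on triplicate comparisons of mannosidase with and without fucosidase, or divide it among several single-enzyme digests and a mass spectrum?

The triplicates rest on one product, and repetition faithfully reproduces whatever its manufacture left behind. The fucosidase stands where the drug and protein stood, but here there is a specific suspect: up to about 0.2% β-N-acetylglucosaminidase. Given 16 hours, this probably strips protective GlcNAc from minor glycans and lets mannosidase consume them. All three replicates could agree on fucose that isn't there.

Divide the material, because a peak lost only with both enzymes may be fucose-free. Keep one aliquot undigested, and treat others separately with mannosidase, fucosidase and glucosaminidase. Sensitivity to glucosaminidase with resistance to mannosidase indicates terminal GlcNAc. Assign fucose only where the mass includes its 146.06 Da, as distinct from GlcNAc's 203.08 Da.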